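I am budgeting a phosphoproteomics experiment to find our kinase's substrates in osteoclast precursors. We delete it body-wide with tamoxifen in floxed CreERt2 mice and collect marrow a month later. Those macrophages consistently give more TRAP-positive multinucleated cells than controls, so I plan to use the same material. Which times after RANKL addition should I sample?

Before choosing times, establish that the kinase acts in these cells. A month inside a mutant mouse could explain their entire advantage, and your phosphosites might merely record that exposure. Split macrophages from undosed CreERt2-positive and Cre-negative floxed mice between vehicle and 4-hydroxytamoxifen (300 nM, 72 hours), confirm protein loss, then add RANKL. Subtract the treatment effect in Cre-negative cells from that in Cre-positive cells. If osteoclast formation still rises, pilot your time course in these cultures. If it clearly does not, investigate other cell types before paying for proteomics.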